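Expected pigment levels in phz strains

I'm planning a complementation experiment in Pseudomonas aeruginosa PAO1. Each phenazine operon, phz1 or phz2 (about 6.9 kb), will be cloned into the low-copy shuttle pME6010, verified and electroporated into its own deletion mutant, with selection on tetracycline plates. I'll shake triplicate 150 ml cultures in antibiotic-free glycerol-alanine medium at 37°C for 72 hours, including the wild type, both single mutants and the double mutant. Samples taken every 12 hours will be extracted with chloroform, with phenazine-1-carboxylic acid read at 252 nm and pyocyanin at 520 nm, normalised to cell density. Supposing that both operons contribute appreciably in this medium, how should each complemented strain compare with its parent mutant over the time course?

Both operons encode the enzymes that make phenazine-1-carboxylic acid, some of which PhzM and PhzS convert to pyocyanin. If each contributes appreciably, each single mutant has a reduced supply of that precursor, and an expressed copy of the missing operon should replenish it.

The vector could itself alter phenazine production through metabolic burden or slower growth. To be mistaken for complementation, however, it would have to raise output by about as much as an entire operon contributes. A low-copy backbone is unlikely to do that, particularly with no tetracycline in the cultures and with readings normalised to density. An empty-vector derivative of each mutant would measure any small effect, but the prediction does not depend on it.

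Plasmid loss over 72 hours without selection is also conceivable. However, pME6010 carries the pVS1 replication and stability functions, which maintain it well in Pseudomonas. A batch culture also undergoes only roughly seven to ten doublings, with most of the later period spent in stationary phase. Substantial erosion of the rescue would require losses of several percent per generation, well above what is expected for this replicon.

Each complemented strain should therefore produce more phenazine-1-carboxylic acid and pyocyanin per unit of cell density than its parent mutant, returning to approximately wild-type levels, provided the insert includes its promoter or is otherwise expressed. The extra gene copies may produce some overshoot. Differences should be small at the earliest sampling, become clear as quorum-controlled production rises in stationary phase, and persist as levels plateau or decline late in the run. The two compounds need not recover in equal proportion, because pyocyanin also depends on downstream conversion. The double mutant should make essentially neither and provides the extraction background, with phenazine-1-carboxylic acid extracted from acidified samples and pyocyanin read at 520 nm after back-extraction into acid.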